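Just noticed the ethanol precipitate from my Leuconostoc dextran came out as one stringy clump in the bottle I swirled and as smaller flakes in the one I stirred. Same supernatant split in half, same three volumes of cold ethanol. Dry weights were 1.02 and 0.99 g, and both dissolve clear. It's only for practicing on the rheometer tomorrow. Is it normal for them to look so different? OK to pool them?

Yes, that's normal, and you can pool them. Gentle swirling lets precipitating dextran wind into strings, while stirring disperses it into flakes. With weights within about 3% and both dissolving clear, there's no sign of a meaningful difference.

Combine them as solutions so the sample is uniform, mix gently, and leave it covered in the fridge overnight to finish hydrating. Around 5 to 10% w/v is a reasonable starting point for practice, since dilute dextran can be too thin to give much torque. Tomorrow, let it reach measuring temperature and let any bubbles clear before loading.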